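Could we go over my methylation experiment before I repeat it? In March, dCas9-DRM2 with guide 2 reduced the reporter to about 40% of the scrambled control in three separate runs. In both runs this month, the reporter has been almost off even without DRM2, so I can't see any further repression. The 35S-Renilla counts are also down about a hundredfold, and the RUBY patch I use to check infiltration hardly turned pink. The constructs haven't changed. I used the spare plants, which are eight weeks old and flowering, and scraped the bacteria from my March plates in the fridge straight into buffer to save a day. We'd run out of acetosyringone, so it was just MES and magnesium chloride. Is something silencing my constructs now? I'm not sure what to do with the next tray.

This looks like poor T-DNA delivery rather than silencing, since Renilla and RUBY collapsed too. Old fridge bacteria, no acetosyringone and flowering plants all reduce expression, so these runs don't undermine March's result.

Restreak from glycerol stocks and grow fresh overnight cultures with selection. Resuspend at your March ODs in 10 mM MES (pH 5.6), 10 mM magnesium chloride and 150 to 200 micromolar acetosyringone, then leave for two to three hours at room temperature.

Use plants four to five weeks old. If the next tray is flowering, sow again while the acetosyringone arrives.

Test RUBY and the reporter with Renilla on two plants first. If counts approach March levels by day three, run the full experiment. If they stay low, retransform Agrobacterium with verified plasmids.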